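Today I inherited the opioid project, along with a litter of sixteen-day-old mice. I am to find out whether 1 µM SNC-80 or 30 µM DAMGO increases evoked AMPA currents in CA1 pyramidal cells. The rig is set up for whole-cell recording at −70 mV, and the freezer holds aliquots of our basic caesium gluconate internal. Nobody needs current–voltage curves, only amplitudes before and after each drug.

Even without rectification measurements, I need 100 µM spermine in that internal. Otherwise, escaping polyamines could swell the EPSCs and mask potentiation. SNC-80, like tianeptine, can enhance currents with inhibition blocked, apparently by removing postsynaptic polyamine block, so I must preserve that block. Reports conflict, so I will compare both internals from break-in.

DAMGO is less certain, since some µ agonists merely disinhibit even when polyamines are undisturbed. I will also run field recordings with and without a GABA-A antagonist. Losing enhancement under the antagonist would point to disinhibition.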